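Attachment that survives preparation may fail under test conditions. Cultured intestinal glands can let go of their dish in magnesium-free buffer, probably because their adhesion proteins need that ion. A gut cell line tolerates the same buffer, giving false reassurance about the hormone assay.

Similarly, a filter's freshly assembled molybdenum disulfide coating can peel during immersion, probably from insufficient contact with its support. Unless someone looks for bare patches afterwards, the resulting leak may be attributed to oxidation.

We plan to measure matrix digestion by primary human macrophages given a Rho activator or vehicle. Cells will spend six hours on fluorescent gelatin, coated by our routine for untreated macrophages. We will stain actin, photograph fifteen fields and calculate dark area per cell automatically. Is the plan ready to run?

Once again, a layer faces an untested stress with no inspection afterwards. Untreated macrophages offer the same reassurance as the tolerant cell line, while treated ones may contract enough to peel the gelatin. That would exaggerate digestion or mask its inhibition.

For macrophages this remains a suspicion, but Pyk2 knockdown can make primary glioblastoma cells rip a coating that controls tolerate, probably through added tension. Pilot both conditions and examine the raw images for sharp gaps with bright, folded borders. If these appear, outline them blind, exclude them from the background and mask before thresholding, and report torn area separately. If neither condition shows them, run the routine plan.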